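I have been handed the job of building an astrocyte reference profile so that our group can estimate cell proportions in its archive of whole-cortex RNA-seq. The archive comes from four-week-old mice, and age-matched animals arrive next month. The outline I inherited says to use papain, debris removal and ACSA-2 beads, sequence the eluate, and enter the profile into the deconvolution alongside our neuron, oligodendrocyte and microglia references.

ACSA-2 eluates from cortex this young can be about one-third O4-positive oligodendroglia, even after debris removal. If I call that mixture "astrocyte", the model may assign oligodendrocyte RNA to astrocytes and distort both estimates throughout the archive.

So I need to subtract those cells at the bench. After blocking Fc receptors, I will give the suspension 15 minutes with anti-O4 beads at 2–8°C, wash it, and put it through an MS column in the magnet. What runs through, plus three 500 µL washes, goes on to ACSA-2 labelling and two selection columns. I must keep that order, or I will discard astrocytes with the first column.

I am pencilling in 85% purity instead of 60%, but those numbers have little replication behind them. I will first try both routes on one suspension and look at yield, viability, ACSA-2 and O4. Much over 5–10% residual O4 means titrating or depleting again.

Some carry-over will persist, so I will exclude myelin and microglial genes from my astrocyte markers unless in situ hybridization justifies them.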